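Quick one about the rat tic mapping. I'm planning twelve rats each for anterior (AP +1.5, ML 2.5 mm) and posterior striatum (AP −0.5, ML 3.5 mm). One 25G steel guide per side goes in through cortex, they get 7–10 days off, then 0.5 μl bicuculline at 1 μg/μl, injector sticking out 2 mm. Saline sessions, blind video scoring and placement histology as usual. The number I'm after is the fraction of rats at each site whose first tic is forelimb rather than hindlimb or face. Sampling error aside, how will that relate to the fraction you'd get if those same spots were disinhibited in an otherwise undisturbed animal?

Bicuculline blocks GABA-A receptors around the injector tip, and half a microlitre initially reaches tissue within very roughly a millimetre. Because cortical inputs to the striatum are arranged by body part, the first tic largely reflects the territory disinhibited first. Your sites are a little over 2 mm apart, so they should start in mostly different territories, even if later spread recruits other body parts.

The guides do pass through different patches of sensorimotor cortex, which helps express the tics, so I wondered whether the tracks could choose the body part. For that, a track would have to disable much of one limb's representation or make it markedly more excitable. A 25G guide is about 0.5 mm across, leaving a footprint of roughly 0.2 mm² plus a rim of gliosis, whereas the limb areas cover several square millimetres. Most of that cortex and its projections will be intact, the acute injury will have largely settled after 7–10 days, and the drug emerges 2 mm beyond the guide. Saline sessions would also reveal any jerking caused by the track alone.

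So your fractions should be close to those for the same spots in an undisturbed animal. I'd expect mostly forelimb-first rats at the anterior site and a lower fraction at the posterior site, where hindlimb onset becomes more likely. Use the rats with confirmed placements, and read the difference as striatal topography.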